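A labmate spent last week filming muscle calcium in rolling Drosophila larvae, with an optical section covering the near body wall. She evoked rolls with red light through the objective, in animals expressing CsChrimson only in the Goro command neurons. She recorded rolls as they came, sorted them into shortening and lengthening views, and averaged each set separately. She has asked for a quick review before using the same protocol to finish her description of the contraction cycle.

Larvae roll toward the side that receives nociceptive input. When light through the objective excites nociceptors, the facing muscles are therefore mostly seen contracting, and relaxation is scarce. Her channel, however, is confined to Goro neurons, downstream of the nociceptors, so the red light gives no such one-sided sensory cue. This trigger can yield both views, and she already keeps them apart. She has no reason to change it or budget extra rolls for that bias. She should finish as planned and report how many recordings went into each average.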